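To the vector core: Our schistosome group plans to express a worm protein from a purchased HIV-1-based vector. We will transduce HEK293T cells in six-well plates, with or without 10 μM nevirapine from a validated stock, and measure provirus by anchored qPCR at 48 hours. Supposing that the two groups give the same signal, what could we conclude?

You would be drawing a conclusion from a drug's lack of effect, which is safe only if the drug gets to its target. Otherwise, a real process carries on and is mistaken for an artifact. That may be why intact schistosomula keep their provirus signal under antiretrovirals, even when sequencing supports integration, and have to be judged by heat-inactivated vector and vector–genome junctions.

Here, though, only the protein comes from a worm. The cells are human, and nevirapine readily enters them and blocks the vector's reverse transcriptase. Equal signals would therefore mean that most of what you measure doesn't depend on reverse transcription in the cells, with plasmid carryover the first suspect. Run the comparison as planned, keep the drug present throughout, and accept transduction if it sharply lowers the signal.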